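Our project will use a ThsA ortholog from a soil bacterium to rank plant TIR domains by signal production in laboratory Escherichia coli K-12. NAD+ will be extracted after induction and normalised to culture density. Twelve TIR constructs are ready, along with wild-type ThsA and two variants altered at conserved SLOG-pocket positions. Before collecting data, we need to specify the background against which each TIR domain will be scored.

Most people would take a pocket variant as background, reasoning that an enzyme unable to bind signal must be idle. However, the sensor may also keep the NADase shut. A variant that loses this restraint would lower the reference NAD+ level and make real producers look weak or inactive.

We will therefore begin with cultures lacking any TIR domain. Both variants will be compared with wild type, catalytically dead ThsA and empty vector, with immunoblots confirming similar enzyme abundance. Any variant leaving less NAD+ than wild type will be labelled autoactive and rejected as background. Adding a catalytic mutation should remove that depletion. Agreement between the variants will not validate them, since different pocket changes can each raise activity.

A remaining variant will count as signal-blind only if an active producer adds no depletion while NAD+ is comfortably measurable. The evidence for autoactivity comes from one ThsA in one plant, so our ortholog may behave differently.

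Rankings will compare wild-type ThsA plus each TIR domain against wild-type ThsA plus that domain's catalytic-glutamate mutant, at producer levels that spare NAD+ alone.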